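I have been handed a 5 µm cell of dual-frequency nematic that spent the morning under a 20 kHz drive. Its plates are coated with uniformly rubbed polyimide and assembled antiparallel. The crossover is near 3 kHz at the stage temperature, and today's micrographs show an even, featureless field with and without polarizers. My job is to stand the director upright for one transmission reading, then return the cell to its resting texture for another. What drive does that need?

A metastable disclination grid is separated from the line-free texture by an energy barrier, so it can outlast vertical alignment and partly reappear when the field is removed. That matters in surface-patterned cells holding such a network. For one of those, I would sweep down through the crossover to let director fluctuations disrupt the lines before holding at low frequency.

These plates, though, are uniformly rubbed and antiparallel. They impose a single planar alignment, with no periodic pattern to support a grid, and the micrographs agree. The morning's drive was above crossover, where the negative anisotropy merely kept the director lying down. I have no network to erase, and a sweep would gain me nothing.

Ordinary switching will do. I will apply about 10 Vrms at 300 Hz, where the anisotropy is positive, check that the cell has gone nearly dark between crossed polarizers, and take the first reading. Then I will switch off, let the surfaces restore the planar texture, and take the second once transmission is steady.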